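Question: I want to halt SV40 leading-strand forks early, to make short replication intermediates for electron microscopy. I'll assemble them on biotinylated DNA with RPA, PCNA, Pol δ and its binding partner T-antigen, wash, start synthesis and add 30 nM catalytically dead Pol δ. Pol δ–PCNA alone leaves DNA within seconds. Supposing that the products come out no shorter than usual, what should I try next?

Best answer: You are counting on a broken protein to do nothing except fill a vacancy. Broken proteins often keep their partners, and can change how a whole assembly behaves. In Bacillus, for instance, protease subunits that cannot finish assembling still join normal ones and lock them into useless complexes.

Your mutant's partner is T-antigen, and here the effect seems to be helpful: extra polymerase may stabilize the helicase without removing the working enzyme. Runs can even lengthen, although the evidence is firmer that they don't shorten. Vacancies are also rare, because T-antigen keeps Pol δ on DNA for about three minutes. You could easily blame the preparation and waste a week remaking it.

Instead, compare no addition, 30 nM active enzyme and 30 nM dead enzyme that also lacks exonuclease activity, ideally scoring uninterrupted runs on single molecules. If both proteins lengthen runs equally, suspect stabilization.

Next, take a bulk time course with saturating mutant. Early arrest would suggest that the higher dose displaces the resident and can serve as your stop. Normal growth up to the unchallenged single-molecule total length suggests that any replacement happens only after the resident departs. In that case, get your short intermediates with a timed EDTA quench.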